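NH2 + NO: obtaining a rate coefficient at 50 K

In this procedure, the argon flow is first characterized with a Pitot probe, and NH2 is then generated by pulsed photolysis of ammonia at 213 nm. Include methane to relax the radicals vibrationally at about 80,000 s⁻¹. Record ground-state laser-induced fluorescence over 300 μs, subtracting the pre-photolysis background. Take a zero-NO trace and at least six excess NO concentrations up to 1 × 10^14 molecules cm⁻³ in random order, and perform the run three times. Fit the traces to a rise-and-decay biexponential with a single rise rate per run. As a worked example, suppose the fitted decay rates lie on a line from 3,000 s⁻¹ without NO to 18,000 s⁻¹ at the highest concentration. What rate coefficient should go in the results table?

I picture an NH2 radical just after photolysis, probably vibrationally excited and moving fast. Collisions with argon quickly cool its translation and rotation, while methane removes its vibrational energy with a time constant of about 12.5 μs. Once in the ground state, it is visible until it reacts or leaves the probed region, which takes about 56 μs at the highest NO concentration and 330 μs without NO.

My first concern is that late arrivals could refill the ground state and make the decay look too slow. That would matter if relaxation and loss had similar rates, but relaxation is over four times faster than even the fastest decay. After 50 μs, only about 2% of the excited population remains, leaving several decay lifetimes to observe. The biexponential also explicitly accounts for this filling, so I do not expect an appreciable underestimate.

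I also wonder whether the radical meets NO before it relaxes, since that would make the rise rate vary while the fit holds it fixed. If excited NH2 reacts about as quickly as ground-state NH2, the rise rate increases by roughly 15,000 s⁻¹ across the series. A shared value would then be off by about 10% at either end. Because the tail largely determines the decay rate, I roughly estimate a slope error of a few percent, which would not materially change the result.

The radicals defining the decay are therefore cold and relaxed, and their NO-independent losses belong in the 3,000 s⁻¹ intercept. The slope is (18,000 − 3,000) s⁻¹ divided by 1 × 10^14 molecules cm⁻³. I would enter k(50 K) = 1.5 × 10⁻¹⁰ cm³ molecule⁻¹ s⁻¹, with an uncertainty combining the fit error and the NO and flow-density calibrations.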